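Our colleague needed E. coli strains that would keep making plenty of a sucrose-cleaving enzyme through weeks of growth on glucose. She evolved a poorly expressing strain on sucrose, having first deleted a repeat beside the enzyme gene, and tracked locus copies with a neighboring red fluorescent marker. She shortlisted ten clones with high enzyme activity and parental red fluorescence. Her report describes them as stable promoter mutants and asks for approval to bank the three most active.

A neighboring marker counts only those duplications that happen to include it. Sucrose selects for the enzyme alone, so a segment ending short of the red gene can multiply unnoticed, even with the repeat gone. Such arrays expand or collapse at roughly 10^-3 to 10^-1 per generation. Her shortlist may thus contain clones whose activity will fade on glucose.

Before banking, she should prepare DNA from all ten with as little growth off sucrose as possible. She should run qPCR for the enzyme gene and a remote single-copy reference, using primers near 100% efficiency. Subtracting the parent's target-minus-reference Ct difference from the clone's gives ΔΔCt, and 2^(−ΔΔCt) gives copies. Parental replicates set the range for one copy.

She should also sequence each promoter and divide the background-corrected fold gain in activity by copy number. A result near one in an amplified clone means dosage explains the gain. The clones to bank are single-copy ones whose promoter change reproduces the activity when rebuilt in the parent. Approval should wait for that evidence.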